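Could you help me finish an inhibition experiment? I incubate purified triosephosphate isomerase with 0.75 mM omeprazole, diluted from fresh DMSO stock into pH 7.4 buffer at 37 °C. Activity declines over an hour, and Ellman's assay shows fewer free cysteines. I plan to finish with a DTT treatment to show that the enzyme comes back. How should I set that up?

Be prepared for no recovery. Acid-activated omeprazole forms cleavable disulfides, but yours never met acid and can form reduction-resistant adducts, probably thioethers at benzimidazole carbon 2.

Add 5 mM DTT to separate aliquots at roughly 75%, 50% and 20% residual activity, keeping one reaction without DTT. A plateau means free drug was quenched. Only a rise shows reversal. Count thiols before and after 15 minutes with DTT, first centrifuging, desalting and remeasuring protein. If neither activity nor thiols return, suspect a resistant adduct. Evidence for the exact bond remains indirect.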